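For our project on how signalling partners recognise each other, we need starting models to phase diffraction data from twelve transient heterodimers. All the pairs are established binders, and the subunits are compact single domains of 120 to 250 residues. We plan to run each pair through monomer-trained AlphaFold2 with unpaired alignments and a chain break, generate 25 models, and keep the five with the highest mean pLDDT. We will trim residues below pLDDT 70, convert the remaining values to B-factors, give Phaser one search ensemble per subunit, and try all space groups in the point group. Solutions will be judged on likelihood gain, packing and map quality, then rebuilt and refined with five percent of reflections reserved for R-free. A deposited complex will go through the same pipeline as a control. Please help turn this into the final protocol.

The obvious worry is that monomer-trained AlphaFold2, given unpaired alignments, may dock transient partners incorrectly. It quite possibly will, and mean pLDDT would do little to identify the right interface. But we are giving Phaser one ensemble per subunit, so the predicted docking is discarded and the diffraction data place each partner. What we need is two good folds, which is a reasonable expectation for compact domains of this size. Paired alignments or interface scoring would improve something we never use.

Could a wrong interface distort the subunits themselves? It might shift some loops or side chains, but is unlikely to disturb the cores. Trimming below pLDDT 70 and weighting by converted B-factors should limit the damage, and rebuilding can recover the binding surfaces. Model bias deserves thought in a recognition project, yet no predicted contact geometry is imposed, and map quality and R-free will test the result.

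A crystal might also contain only one partner, or several copies, but that should show in the packing and density. Trying every space group in the point group covers screw-axis ambiguity. The deposited control may be flattering if its subunits were in the training set, though it still checks the mechanics, and each new solution stands on its own data. We cannot be sure all twelve will solve, but these failures should be visible.

We will go ahead as planned. For each pair, we generate 25 models, keep the top five by mean pLDDT, trim them and convert the confidence values to B-factors. We superpose each subunit's five copies to form its ensemble, then search with both ensembles in Phaser across the candidate space groups. Solutions with convincing likelihood gain, packing and maps proceed to rebuilding and refinement, with five percent of reflections reserved throughout, and the deposited complex receives identical treatment.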